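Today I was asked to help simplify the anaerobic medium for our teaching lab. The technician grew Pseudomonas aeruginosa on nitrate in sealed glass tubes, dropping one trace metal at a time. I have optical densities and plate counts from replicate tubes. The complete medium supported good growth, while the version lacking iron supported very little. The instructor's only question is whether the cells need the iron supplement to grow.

Stalled tubes would worry me if I needed starvation transcripts. On nitrate, iron omission barely induces PrrF or pvdS, so I would add calprotectin to replete medium to bind Fe(II) while allowing growth. But this question concerns growth alone, and dropping iron tests that directly. I will compare each tube's increase in viable count with that in complete medium and recommend keeping the supplement, claiming nothing about gene expression. Outcomes are mixed from lab to lab, so I will check that our replicates agree.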